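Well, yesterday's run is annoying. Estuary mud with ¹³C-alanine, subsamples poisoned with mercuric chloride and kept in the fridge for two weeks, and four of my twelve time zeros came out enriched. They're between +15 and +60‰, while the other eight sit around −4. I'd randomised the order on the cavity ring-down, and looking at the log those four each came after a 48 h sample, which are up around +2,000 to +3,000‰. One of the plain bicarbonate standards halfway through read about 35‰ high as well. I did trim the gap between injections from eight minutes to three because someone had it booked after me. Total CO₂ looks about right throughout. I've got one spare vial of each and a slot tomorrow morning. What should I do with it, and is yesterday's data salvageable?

This is almost certainly carryover from the shortened gap. The high bicarbonate standard points to the instrument, and your errors fit roughly 1 to 2% memory. Much of yesterday's run should be salvageable.

Tomorrow I'd do this:

1. Restore the eight-minute gap. Before opening spares, run a standard, an enriched leftover and two more standards. If the first standard afterwards reads high, flush longer or add blank injections.

2. Run the four affected time zeros, then other samples that followed something much more enriched, working from low to high with regular standards.

3. Finish with a few mid-range and 48 h spares to test a correction. High samples following low ones will have read slightly low.

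For yesterday's data, estimate the memory fraction as the standard's error divided by the difference between the preceding sample and the standard's true value. Check it against the four time zeros, taking −4‰ as true. Each corrected value is then (measured − fraction × previous) / (1 − fraction), preferably in atom fractions.

If corrected values match the reruns, correct the whole run and report that you did. Otherwise, keep samples that followed similar enrichments and rerun the rest, earliest time points first. The total CO₂ results should stand.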